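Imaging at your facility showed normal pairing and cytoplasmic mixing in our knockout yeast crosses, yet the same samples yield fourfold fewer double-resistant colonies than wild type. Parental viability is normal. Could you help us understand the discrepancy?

The likeliest explanation is that your knockout fuses cells normally but fails at a later step. Double-resistant colonies measure cell fusion multiplied by outgrowth of the products, which usually needs nuclear fusion and diploid growth. Cytoplasmic mixing reports neither.

1. Karyogamy is defective. In Saccharomyces, zygotes then bud off haploids carrying only one resistance. Even in a yeast that can keep both markers in a dikaryon, outgrowth may suffer if its nuclei normally fuse early, as in Cryptococcus deneoformans. Image differently tagged parental histones, or use DAPI, in about 100 zygotes per cross at roughly three and five hours (later for slower-mating species). Nuclei that stay apart after wild-type ones have fused suggest failed congression, while touching but distinct nuclei suggest failed envelope fusion.
2. Zygotes arrest or die after fusion. Healthy parents don't exclude this, so follow zygotes through their first buds by time-lapse. If they lyse, try 1 M sorbitol.
3. The selection or counting penalises the knockout. Give both crosses two to three hours in YPD before the drugs, disperse clumps, and count again two days later. Check that an established diploid from the knockout cross plates equally well with and without drugs.

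I'd start with the nuclear imaging, including wild type and a complemented knockout. If that is inconclusive, micromanipulate about 40 zygotes per cross onto YPD and replica plate onto each drug and both together. Singly resistant progeny support failed karyogamy, missing colonies indicate death or arrest (with or without nuclear fusion), and normal double resistance implicates the original plating. Also compare crosses with one and both parents mutant, since many karyogamy defects are much stronger when both are, though for some, one mutant parent is enough.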